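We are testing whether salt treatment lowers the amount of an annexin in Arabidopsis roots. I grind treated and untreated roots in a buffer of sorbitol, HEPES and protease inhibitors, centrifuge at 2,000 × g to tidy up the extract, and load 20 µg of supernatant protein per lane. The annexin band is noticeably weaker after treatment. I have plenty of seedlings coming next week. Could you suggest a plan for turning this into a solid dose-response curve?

Build the curve from uncleared root extracts. Annexins bind membranes reversibly, and your buffer has no detergent to dissolve those membranes, so the tidying spin may remove a sizeable share of your protein. Should salt increase that share, the band could fade by half or more while the roots contain just as much annexin. A smooth, repeatable curve would not rule this out, nor would a loading control. Whether it happens in your roots is still an open question, so I would organize next week as follows.

First, divide the roots from each dose into two matched portions. Grind one thoroughly into SDS sample buffer, boil it, and load equal tissue equivalents with no centrifugation. Plot these totals against dose, using independently grown batches as replicates.

Second, grind the other portion in your sorbitol buffer. Keep the grinding comparable, because treatment may alter how easily roots break and unbroken tissue will sediment. Retain an input aliquot and promptly centrifuge the remainder at 2,000 × g.

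Third, measure the supernatant's volume and suspend the pellet to that same volume. Boil both with sample buffer and load them volume for volume. Drop your 20 µg rule for these lanes, because it would give the two fractions unequal shares of the starting tissue.

Fourth, quantify the pellet (P) and supernatant (S). Their sum should be close to the corresponding input. At each dose, calculate the sedimented share as p = P/(P + S). If your loading reference partitions the same way throughout, the treated-to-untreated ratios should obey:

supernatant ratio = total ratio × (1 − p_treated)/(1 − p_untreated).

Finally, read the totals and p together. Falling totals with constant p show that salt reduces abundance. Flat totals with rising p show redistribution, and changes in both mean that both are occurring. If p shifts, image the annexin with a membrane marker before claiming recruitment, since aggregated protein would also end up in the pellet.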